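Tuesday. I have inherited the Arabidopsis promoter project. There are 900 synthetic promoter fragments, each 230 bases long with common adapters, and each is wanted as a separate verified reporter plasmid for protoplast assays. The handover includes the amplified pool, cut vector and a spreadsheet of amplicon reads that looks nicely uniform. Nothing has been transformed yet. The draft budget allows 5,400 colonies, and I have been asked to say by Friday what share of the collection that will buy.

Read counts taken before cloning need not match what grows on the plates. Ligation, transformation and plating can shift abundances more than PCR does, even among inserts with the same size and ends. The spreadsheet therefore gives me a best case, possibly 10 to 45 or so percentage points too generous. Evidence for that range is slim and some libraries clone evenly, so on Friday I will say that we should allow for getting only half until I have measured ours.

First, I will estimate independent transformants from dilution plates, aiming for far more than 5,400. Outgrowth stays brief, since sister cells contribute no new fragments.

Next comes the measurement that decides the budget. I will scrape representative plates carrying many times 5,400 colonies and sequence their plasmids with as little amplification as possible. Other plates from that transformation get saved for picking. I will also sequence a few dozen single clones, which can tell me about quality but cannot establish coverage.

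Then I will downsample the amplicon and scrape reads to equal depth and compare them. Poor correlation, vanished fragments or a larger Gini coefficient, meaning more unequal counts, would show that cloning distorted the pool.

My forecast for N picks is 1 − (1 − u·p·q)^N averaged over all 900 fragments. The scrape supplies each frequency p, with undetected fragments kept as zeros. The single clones supply u, the share of picks that are pure and readable, and q, the share of those with perfect sequence.

I will choose N from that curve. If it stalls below what we need, tripling the pick will barely help, and the money should go to a fresh cloning or a smaller pool of the absentees.

Finally, I will pick in rounds, plot distinct perfect fragments against colonies picked, and revise the forecast if we lag. We stop when finding another fragment costs more than remaking it.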